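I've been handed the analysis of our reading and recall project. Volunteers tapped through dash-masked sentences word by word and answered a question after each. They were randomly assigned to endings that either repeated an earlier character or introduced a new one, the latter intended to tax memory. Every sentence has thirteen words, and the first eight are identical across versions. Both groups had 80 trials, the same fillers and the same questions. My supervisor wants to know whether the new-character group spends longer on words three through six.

My first thought is to check how the memory demand was raised. When it is done by making sentences longer, unchanged words in a moving window can be read around a quarter faster, even ahead of the added material. An early-region difference would then mix memory demand with total length.

Here, both versions run to thirteen words. The endings were swapped, and the target words occupy the same positions. Assignment was random, and trials, fillers and questions match. There is no length difference to account for, so the ordinary comparison is right.

I'll apply our usual exclusions and fit log(RT) ~ ending * trial + (1 | participant) + (1 | item) to words three through six, adding supported random slopes. I'll standardize trial and code repeated characters as −0.5 and new characters as +0.5. From the ending coefficient b, I'll report 100 × (exp(b) − 1) with its confidence interval as the percentage effect of the manipulation. A logistic mixed model of recall will tell me whether the task actually became harder.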